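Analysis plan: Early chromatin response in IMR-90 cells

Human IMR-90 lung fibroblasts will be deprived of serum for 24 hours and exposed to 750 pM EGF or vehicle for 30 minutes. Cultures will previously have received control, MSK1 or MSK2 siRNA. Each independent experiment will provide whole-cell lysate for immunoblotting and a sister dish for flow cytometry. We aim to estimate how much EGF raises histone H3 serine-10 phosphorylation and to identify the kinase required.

The primary outcome will be fold change in H3K9me2S10ph. Conventional H3S10ph and total H3 will be measured in parallel. We expect induction on tails bearing dimethyl-lysine 9, which many conventional antibodies cannot recognize, so relying on those alone risks a false negative.

The primary probe must bind only its target among unmodified, K9me2, S10ph and K9me2S10ph peptides spotted at 0.5 and 1 µg. Membranes will be blocked in BSA and quantified within separately established linear ranges. Cell cycle distributions must agree across arms, because mitotic chromatin is rich in the dual mark.

For each mark, fold change will equal the band-to-actin ratio divided by the mean vehicle ratio for that siRNA. Pilot variance will determine replication. Intensities will not be compared between antibodies.

We predict that MSK2 depletion will abolish induction and MSK1 depletion will spare it. Because published findings are inconsistent, we will first check which form rises in control cells and report both. Unresolved discrepancies will go to mass spectrometry.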